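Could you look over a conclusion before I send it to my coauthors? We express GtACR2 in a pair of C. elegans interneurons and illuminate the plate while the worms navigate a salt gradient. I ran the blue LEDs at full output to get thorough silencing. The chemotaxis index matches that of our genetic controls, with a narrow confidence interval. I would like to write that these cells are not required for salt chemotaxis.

That sentence could dismiss neurons that do contribute. A silencing phenotype can appear in dim light and vanish in bright light, and your narrow interval describes only full output.

Repeat the assay at 1, 5, 20 and 100 percent, with genetic controls at each setting. Subtract the control index at each, correct for multiple comparisons, and test the genotype-by-dose interaction. Confirm any effect in fresh worms. Evidence for vanishing phenotypes is limited and comes from flies, so this series is your check. Meanwhile, write "no effect detected at this irradiance."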